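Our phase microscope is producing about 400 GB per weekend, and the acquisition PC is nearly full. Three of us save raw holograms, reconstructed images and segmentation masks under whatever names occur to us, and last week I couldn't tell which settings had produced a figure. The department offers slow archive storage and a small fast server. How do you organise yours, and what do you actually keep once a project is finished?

I'd use the acquisition PC only as a buffer, the fast server for current analysis, and the archive for raw data. You are heading for about 20 TB a year, so confirm the quota and whether the archive is backed up. To free space now, copy the oldest runs there, verify checksums and make sure a second copy exists before deleting them locally.

Give each run one folder, named something like 2025-06-14_AB_U2OS_run01, with subfolders for raw data and analysis. Make the raw data read-only, and log each run in a shared spreadsheet with its owner, sample, conditions and location. Leave old files with their existing names and simply index them.

To make figures traceable, give every analysis a new numbered folder, and have the script save its parameters, input run ID and software version or Git commit there. If you use vendor software, export the settings each time. Each figure should then have a script or short note naming its analysis folder.

When a project finishes, I'd keep the following:

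- Keep raw holograms behind any reported result, including controls and runs you excluded, with their reference images and optical calibration.
- Keep final masks, tracks and measurement tables, especially manual corrections, which cannot be regenerated.
- Keep code, settings, trained segmentation models, the software environment and figure source data.

Delete trial analyses, technically failed acquisitions and bulk reconstructions, but first regenerate one figure from the archived copy to prove that you can. If reconstruction is very slow or depends on a licence you might lose, keep the final phase images too, as losslessly compressed OME-TIFF. Check your funder's retention period, which is often five to ten years.

Finally, automate a transfer every Monday, bundling each position into one file because archives handle thousands of small files badly. Check your frame interval as well, since imaging every five to ten minutes is often enough for growth measurements.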